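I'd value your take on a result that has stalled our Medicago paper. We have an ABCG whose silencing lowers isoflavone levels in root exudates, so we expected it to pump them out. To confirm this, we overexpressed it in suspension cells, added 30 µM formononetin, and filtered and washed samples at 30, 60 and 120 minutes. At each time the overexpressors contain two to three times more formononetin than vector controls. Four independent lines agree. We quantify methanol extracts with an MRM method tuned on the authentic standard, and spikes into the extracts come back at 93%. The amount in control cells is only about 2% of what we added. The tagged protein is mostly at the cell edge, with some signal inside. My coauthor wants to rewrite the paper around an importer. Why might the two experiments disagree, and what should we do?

I would hold off on the importer. Your MRM sees only free formononetin, and Medicago cells readily convert it to ononin and its malonate for vacuolar storage. The 2% you measure may be a small remnant of what entered, and neither spike recovery nor agreement between lines says anything about conjugates.

My leading explanation is that export depletes this large stored pool even while the small free pool rises. Rerun your extracts for both conjugates, calibrated against glycoside standards, and for downstream products such as medicarpin and its glycosides. Keep them cold, since malonates are labile. Then measure cells and medium at 0, 2, 5, 15, 30 and 60 minutes. Sum parent and products in moles for each fraction, and check recovery against the dose, since unequal losses can mimic transport. An exporter should lower the share retained in cells and leave more in the medium, whereas an importer should do the reverse. Include undosed cells, or use labelled formononetin, because overexpression might also raise endogenous production.

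Why the free pool would rise is less certain. Extra formononetin in the medium and cell walls may survive washing, or your internal protein may deliver conjugates to a compartment that hydrolyzes them.

The next possibility is that the internal protein pumps formononetin itself into a compartment. Check against plasma membrane and tonoplast markers, since both look peripheral in vacuolated cells, and compare weaker expressors.

Import remains possible, as silencing could reduce exudation indirectly by disrupting precursor supply. If the balance stays ambiguous, or you need to know which form is pumped, use inside-out plasma membrane vesicles with and without ATP, alongside an ATPase-dead version. ATP-dependent uptake into those vesicles would support export and give the paper its most direct evidence.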